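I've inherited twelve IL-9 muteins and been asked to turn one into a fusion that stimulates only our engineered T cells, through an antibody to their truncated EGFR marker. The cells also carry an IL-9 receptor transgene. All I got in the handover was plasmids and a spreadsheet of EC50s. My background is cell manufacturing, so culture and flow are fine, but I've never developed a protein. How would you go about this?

I'd make all twelve as fusions and let your cells choose. You want a mutein that is weak alone but potent when anchored, which the spreadsheet cannot tell you. An antibody can replace lost cell binding, but may add little to a weak mutein that still binds normally. Sequence the plasmids first, and confirm that the IL-9 and receptor species match.

Have a vendor or protein core join each to a cetuximab-derived Fab or scFv through a flexible 15-residue linker, with a His tag. Check that cetuximab stains your marker, and include a wild-type IL-9 fusion. Request about 0.5 mg each from mammalian cells, with over 95% monomer and low endotoxin. If money is tight, pick four spanning the EC50 range.

Titrate binding by anti-His flow on T cells carrying the receptor but no marker, subtracting background on untransduced cells. Favor muteins that bind much less than wild type yet still signal at high doses. That guide is uncertain for IL-9, so test rescue directly.

Rest your T cells without cytokine overnight, stimulate for 20 minutes with tenfold dilutions from 0.1 pM to 100 nM, and stain pSTAT5 after methanol permeabilization. Compare cells carrying both transgenes with receptor-only cells, or preblock the marker with excess cetuximab. Untransduced cells alone would flatter selectivity because they have little IL-9 receptor.

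Advance two or three with near-full signaling and ideally a 100-fold shift, then confirm survival, phenotype and killing across three donors. If none shifts, change linker length or orientation, or, if all still bind receptor-only cells well, weaken their IL-9 receptor alpha contacts.

Cetuximab also binds normal EGFR, so skin and other tissues could soak up your fusion. Test with EGFR-positive epithelial cells present, and raise this early, since avoiding it may require a marker-specific binder or another tag.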